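A protein's functions share parts, so an alteration aimed at one often damages another.

ATG2A holds membranes together and passes lipids between them. Mutants described as unable to pass lipids can also hold membranes poorly, so their failure in cells does not establish that lipid transfer is required.

Similarly, deleting a flexible loop from a DNA-copying enzyme can take away a hinge residue that touches DNA. The loop gets blamed for the lost activity, although restoring that single residue repairs it. Both mutants carry an unadvertised second defect.

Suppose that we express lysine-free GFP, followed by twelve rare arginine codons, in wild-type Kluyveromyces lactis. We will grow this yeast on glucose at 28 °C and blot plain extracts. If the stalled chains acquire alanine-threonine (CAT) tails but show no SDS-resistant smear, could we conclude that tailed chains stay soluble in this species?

This construct also depends on a sweeping alteration having just one effect. The lysines are removed to prevent ubiquitylation, but, like the hinge, they may have structural work to do. A scarce carrier could make aggregation look impossible, so the conclusion would be unsafe.

In Saccharomyces cerevisiae, lysine-free GFP accumulates poorly, possibly through misfolding, and this reporter gains tails without giving visible aggregates in plain extracts. Suspect the same in K. lactis. Compare GFP with and without lysines, each ending in a stop codon: a much weaker lysine-free band warns against the carrier.

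There is no known single residue to restore here, so change carriers. Pilot a lysine-free Protein A ZZ domain stalled on ribozyme-cleaved mRNA, which aggregates conspicuously in S. cerevisiae, and confirm that its own two stop controls give similar bands.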